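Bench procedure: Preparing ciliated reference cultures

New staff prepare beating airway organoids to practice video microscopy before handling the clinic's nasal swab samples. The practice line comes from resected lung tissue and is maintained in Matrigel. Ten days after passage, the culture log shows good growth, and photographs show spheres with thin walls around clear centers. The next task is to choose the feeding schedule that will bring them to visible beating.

Images like these arise when airway cells organize around a fluid-filled lumen, with the future ciliated surface facing inward. Swab-derived nasal organoids often lack that space and then show little beating, which is why we first give them four days in growth-factor-free Advanced DMEM/F-12. This line is lung-derived and already hollow, so use the ordinary schedule.

1. Save the current photographs, because they provide a baseline for later changes in shape.
2. Change directly to complete PneumaCult-ALI, including supplements, heparin and hydrocortisone, with 10 µM DAPT. DAPT inhibits Notch signaling, which favors ciliated cells.
3. Replace the medium every two days to replenish nutrients and inhibitor.
4. From about a week onward, examine the luminal borders at roughly 400×. Include every organoid in the score so that it represents the whole culture.
5. Stain for acetylated tubulin to confirm cilia independently of motion.

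When you progress to nasal samples, test the extra four days against an immediate switch, since laboratories disagree on the benefit.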